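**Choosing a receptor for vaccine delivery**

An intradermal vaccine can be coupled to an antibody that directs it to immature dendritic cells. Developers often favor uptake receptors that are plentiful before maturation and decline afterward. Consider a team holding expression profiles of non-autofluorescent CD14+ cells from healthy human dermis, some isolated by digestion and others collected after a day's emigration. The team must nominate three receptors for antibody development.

Ranking these profiles by decline risks aiming the vaccine at macrophages. Digests contain CD14+CD1c− macrophages, which remain in the tissue, whereas CD14+ emigrants are essentially CD1c+ dendritic cells. A macrophage receptor thus appears to fall without being regulated at all. Before ranking, sort CD14+CD1c+ cells from both sources and repeat the comparison. Profile the digest's CD1c− fraction separately, and reject candidates expressed mainly there. Because laboratories disagree about how cleanly the subsets separate, confirm that CD1c− cells persist in your cultured dermis and are rare among emigrants.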